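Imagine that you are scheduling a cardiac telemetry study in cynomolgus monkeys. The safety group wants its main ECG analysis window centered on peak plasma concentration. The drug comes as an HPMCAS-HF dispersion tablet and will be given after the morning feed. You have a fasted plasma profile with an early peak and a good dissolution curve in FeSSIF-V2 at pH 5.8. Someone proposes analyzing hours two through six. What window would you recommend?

Before choosing a window, you need grounds for believing that the drug will be there. Your curve covers one point in a fed intestinal range reported as roughly pH 5 to 6. Near the lower end, this carrier scarcely dissolves, and its wet interior gives the drug an opportunity to crystallize. You could record a clean ECG simply because little had been absorbed.

So repeat the dissolution at pH 5.0, 5.5, 5.8 and 6.0, changing nothing else in the medium. Run whole tablets and a crystalline comparator for five hours at 75 rpm, loading at least twice crystalline solubility. Then look for crystals in what is left.

Suppose the dispersion gets no higher than crystalline solubility at 5.0 and 5.5, its residue has crystallized, and the comparator is steady across pH. Warn the safety group that the peak may be lower and many hours late, possibly overnight. This lightly validated screen cannot name the hour. Set the window from a fed/fasted crossover of both formulations, with 48 hours of sampling and several draws between hours 8 and 24.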